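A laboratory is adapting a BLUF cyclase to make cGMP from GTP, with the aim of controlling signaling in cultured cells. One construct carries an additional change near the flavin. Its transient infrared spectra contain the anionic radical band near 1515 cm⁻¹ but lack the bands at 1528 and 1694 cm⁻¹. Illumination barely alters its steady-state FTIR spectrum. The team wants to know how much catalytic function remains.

Measure turnover with the light held on, however unpromising the infrared data look. The reason follows from what each signal counts.

Let f be the lit fraction, σ the absorption cross-section, I the photon flux, Φ the quantum yield and τ the lit-state lifetime. In a two-state model, molecules switch on at rate ΦσI and relax at rate 1/τ:

df/dt = ΦσI(1 − f) − f/τ.

A short flash gives a light-state signal proportional to Φ, which may lie below the noise. Under steady light, setting the derivative to zero gives:

f = ΦσI/(ΦσI + 1/τ).

Half the protein is therefore lit when ΦσIτ = 1. A lifetime of seconds can compensate for a small yield.

Now suppose that a fraction p is already lit-like in darkness, and only the remainder switches. Catalysis under light reflects p + (1 − p)f, but difference FTIR reflects only (1 − p)f. As p rises, the spectrum shrinks while the active population grows. Weak FTIR thus cannot confirm inactivity, and efficiency near that of the parent remains possible.

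The procedure follows from these expressions.

1. Seek accumulated lit state by comparing visible spectra in darkness and sustained light. Even a small flavin red shift is encouraging.
2. With or without a shift, assay construct and parent under continuous light, linking pyrophosphate release to NADH consumption at 340 nm.
3. Probe p by comparing their absolute dark rates.
4. Titrate GTP and fit v = kcat[E][S]/(KM + [S]), with [E] the enzyme and [S] the GTP concentration. Give kcat, KM and their ratio, since both constants can fall together.
5. Repeat with quenched samples, adding the coupling reagents after illumination, to check the readout.

This derivation shows what is possible. Experimental support is sparse, and neither low yield nor pre-activation should be assumed for this construct without measurement.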